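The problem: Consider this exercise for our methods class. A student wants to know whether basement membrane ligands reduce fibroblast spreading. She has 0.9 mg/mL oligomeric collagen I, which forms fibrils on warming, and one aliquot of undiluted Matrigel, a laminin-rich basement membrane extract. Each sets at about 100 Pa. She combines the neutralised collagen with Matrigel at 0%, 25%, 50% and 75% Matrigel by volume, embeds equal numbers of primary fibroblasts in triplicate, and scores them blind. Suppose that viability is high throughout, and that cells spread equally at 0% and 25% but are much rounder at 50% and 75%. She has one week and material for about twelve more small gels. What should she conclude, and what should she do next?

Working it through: Rounder cells with more Matrigel looks like the answer she expected, so I want to see what else could give it. Dying cells round up, but viability is high. Blind scoring and equal seeding make observer bias and crowding unlikely.

What does adding Matrigel physically do? It takes up volume, so collagen falls from 0.9 mg/mL to about 0.68, 0.45 and 0.23. Fibroblasts spread by gripping and pulling on connected fibrils, and she is removing those as she adds laminin. The matching 100 Pa values seem to exclude mechanics, but they describe the undiluted materials. These form different networks, each diluted by the other, and network stiffness generally falls more than proportionally with concentration. The mixtures could be much softer than either parent. A collagen network becoming too sparse between 0.68 and 0.45 mg/mL would explain her threshold without any inhibitory ligand.

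Would measuring stiffness settle it? Equal stiffness would still leave unequal fibril density. Holding collagen at 0.9 mg/mL would be attractive, but that requires a stronger stock than she has. She can, however, match collagen at the lower concentration by replacing Matrigel with buffer. The 50% condition is the best place, since the effect is already present and collagen alone is likelier to set there than at 75%.

That control has its own weakness. In thin, slowly setting collagen, cells may sink and spread on the dish, falsely suggesting that dilution is harmless. She should therefore score only cells suspended well above the bottom of an intact gel.

If those cells round up, dilution is sufficient to explain her result. If they spread, Matrigel contributes something further, although that could be pore filling or growth factors as well as ligands. If the gel never sets, the comparison leaves the ligand question open.

I am confident that so far she can conclude only that Matrigel-rich, collagen-poor mixtures reduce spreading. She should spend the week on four gels each of undiluted collagen, collagen with 50% buffer, and collagen with 50% Matrigel, again scored blind.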